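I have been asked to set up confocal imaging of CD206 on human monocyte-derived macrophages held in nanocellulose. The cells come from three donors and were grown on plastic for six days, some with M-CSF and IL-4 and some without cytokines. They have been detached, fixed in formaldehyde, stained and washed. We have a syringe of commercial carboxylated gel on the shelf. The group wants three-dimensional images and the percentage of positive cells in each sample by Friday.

My first question is whether the gel on the shelf will do. Its surface chemistry matters when living monocytes spend days inside it and the material itself has to induce CD206. For that job I would get phosphorylated fibrils at about 0.5% and barely dilute them, since carboxylated ones can give only about half as many positive cells.

These cells, though, were fixed before they ever met the gel. Their CD206 was set during culture on plastic, and they cannot respond to a scaffold now. All I need is something that holds them still, so I will use the carboxylated stock.

I will fold each pellet gently into the gel, avoiding bubbles, and transfer it to a glass-bottomed dish. Cell-free gel will show me the background, and unstained cells and a staining control will help me set the threshold. I will keep laser power, gain and imaging depth the same throughout, then report the positive fraction and intensity for each donor. There is nothing new to order.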